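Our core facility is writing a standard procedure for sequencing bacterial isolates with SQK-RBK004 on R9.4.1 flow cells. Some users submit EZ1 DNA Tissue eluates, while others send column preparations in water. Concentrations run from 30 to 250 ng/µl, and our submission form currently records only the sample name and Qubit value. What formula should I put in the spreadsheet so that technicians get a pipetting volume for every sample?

Add a field for the elution liquid first. A formula based only on concentration would send up to 7.5 µl of EZ1 buffer into a reaction that it reportedly inhibits beyond 2 µl. Sodium azide may be responsible.

1. Set the ceiling to 2 µl for EZ1 buffer and 7.5 µl for water.
2. Calculate extract volume as MIN(ceiling, 400 / concentration in ng/µl).
3. Calculate added water as 7.5 minus that volume.
4. Multiply extract volume by concentration, and pass samples with roughly 125 ng or more. That can suffice for chromosome closure, and somewhat less may work.
5. Route samples far below that through 1× AMPure beads into about 20 µl of water, then requantify and recalculate.

At 80 ng/µl, an EZ1 submission thus contributes 2 µl and 160 ng, while one in water contributes 5 µl and 400 ng. Tell technicians that the difference is deliberate.

Mark the EZ1 ceiling as provisional, since little evidence backs it. Validate it by barcoding several volumes against a bead-cleaned control, and repeat that check for other buffers or kits.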